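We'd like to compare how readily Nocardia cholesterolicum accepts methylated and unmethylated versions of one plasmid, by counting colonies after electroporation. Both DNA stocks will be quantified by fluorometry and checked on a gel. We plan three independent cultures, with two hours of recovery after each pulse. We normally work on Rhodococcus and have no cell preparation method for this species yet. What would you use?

Unequal DNA input would be the standard objection, and your measurements cover it.

A ratio also needs healthy counts, however, and those depend on how cells tolerate their preparation. Treatment that is harmless to a familiar species can aggregate its cousin, probably leaving many cells out of reach of the DNA and unevenly pulsed.

If you bring along the customary cold washes, both versions may give nearly zero, and a real methylation effect could vanish into counting noise.

Start with room-temperature washes. On the limited evidence of one strain, N. cholesterolicum clumps less and gives far more transformants that way than when washed ice-cold. Skip icing before harvest, wash three times in deionized water and once in 10% glycerol, and resuspend each 100 mL culture in 0.75 mL of 10% glycerol. Chill it at that point, and check under the microscope that it is well dispersed before dividing it between the two DNAs and pulsing immediately.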